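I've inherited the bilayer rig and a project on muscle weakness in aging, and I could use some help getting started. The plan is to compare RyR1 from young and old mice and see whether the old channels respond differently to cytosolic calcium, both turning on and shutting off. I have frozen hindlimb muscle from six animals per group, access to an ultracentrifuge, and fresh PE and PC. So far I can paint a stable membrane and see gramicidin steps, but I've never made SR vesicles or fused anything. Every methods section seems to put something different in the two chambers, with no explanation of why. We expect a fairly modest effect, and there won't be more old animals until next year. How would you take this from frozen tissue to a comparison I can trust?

I'd learn on spare young muscle, leaving the old tissue frozen until several practice preps give reproducible calcium curves.

- Homogenize each mouse separately in cold 300 mM sucrose, 20 mM HEPES, pH 7.4, with protease inhibitors. Spin at 4,000 g for 15 minutes, then pellet the supernatant at 100,000 g for 45 minutes. Resuspend near 10 mg/mL and snap-freeze single-use aliquots. Omit DTT, which could erase age-related oxidation.

- Start with 250 mM cesium methanesulfonate cis and 50 mM trans, both HEPES-buffered. Cesium suppresses potassium currents, methanesulfonate avoids chloride currents, and the gradient drives fusion. Recipes using 50 mM trans calcium suit permeation studies, but that flux would distort your curve.

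- Stir 5 to 20 µg of vesicles into cis with 100 µM calcium, raising cis salt if nothing fuses. After fusion, perfuse cis and equalize the salts. The cytosolic face usually points cis.

- Record two minutes per step at +30 mV, from 0.1 µM to 10 mM free calcium, verified by electrode. Keep luminal calcium fixed, initially omit ATP and magnesium, and finish with ryanodine to confirm identity.

Aim for five or more channels per mouse, blinded and with ages interleaved. Fit half-activation, half-inhibition and peak open probability, then compare animals. With six per group, a modest effect could be missed, so report confidence intervals.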